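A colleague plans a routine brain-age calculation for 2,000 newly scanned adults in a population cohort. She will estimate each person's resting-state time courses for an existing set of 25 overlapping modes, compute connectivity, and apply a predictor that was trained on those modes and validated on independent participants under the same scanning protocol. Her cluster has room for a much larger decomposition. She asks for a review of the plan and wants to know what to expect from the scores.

She should expect accuracy close to that of the validation, provided that the new participants and their scan quality are comparable.

Dimensionality would deserve a closer look if she were developing a new connectivity analysis. In large adult cohorts, stochastic PROFUMO with 100–150 modes can yield connectivity that is much more uniform across people than with 25, perhaps by removing spurious edges and perhaps through stronger shrinkage toward the group. She would then have reason to try both sizes and compare their held-out predictions.

Here, however, the predictor is already validated, and each of its weights belongs to an edge between two particular modes. A larger decomposition would supply different features. Even edges between similar-looking networks would change, because their time courses would be estimated alongside many new ones. The existing weights and validation would no longer apply.

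She should make her normal checks of head motion and registration, and reproduce the preprocessing and connectivity calculation used in training. The plan should go ahead with the original 25 modes.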